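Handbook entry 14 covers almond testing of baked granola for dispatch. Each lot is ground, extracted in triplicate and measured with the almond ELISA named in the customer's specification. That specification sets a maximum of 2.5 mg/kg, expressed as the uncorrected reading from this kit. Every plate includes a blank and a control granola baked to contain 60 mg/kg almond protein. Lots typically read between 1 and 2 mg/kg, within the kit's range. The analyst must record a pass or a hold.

An ELISA recovers only part of the allergen in baked food, and that fraction can shrink as concentration falls. A concentrated control can therefore undercorrect trace results when actual content is required, and low-level baked references are then needed. This specification is written as an uncorrected kit reading, so no conversion takes place and the ordinary comparison is right.

1. Follow the named kit's extraction instructions exactly, because the limit is defined by that procedure.
2. Check the standards, blank and control against their acceptance ranges. The 60 mg/kg control serves only to show that the run worked normally.
3. Average the three readings after confirming that they agree. Apply no recovery factor, since that would put the result on a different scale from the limit.
4. Compare the mean with 2.5 mg/kg under the agreed rule for measurement uncertainty. Pass lots that comply and hold the others.
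5. Label the result "uncorrected kit reading" and name the kit, so that nobody mistakes it for actual almond protein content.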